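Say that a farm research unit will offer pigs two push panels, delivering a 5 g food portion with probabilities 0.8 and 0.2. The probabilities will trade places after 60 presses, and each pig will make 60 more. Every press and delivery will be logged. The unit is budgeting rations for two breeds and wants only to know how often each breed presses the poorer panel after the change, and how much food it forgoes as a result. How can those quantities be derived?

A hasty account might label the poorer-panel presses "exploration", which would claim a motive that the count cannot supply. In a two-option reversal, the worse option is the earlier favourite, so habit, sampling and slow relearning can all yield the same press. That matters whenever the count is used to explain behaviour. This unit wants a frequency and a cost, and a press costs the same whatever prompted it. Straight counting is the right approach.

Begin with one press after the change. Let x be 1 if the pig uses the panel now paying with probability 0.2, and 0 if it uses the other. Its chance of receiving food is then 0.8 − 0.6x.

Multiplying by the portion size gives an expected delivery of 5(0.8 − 0.6x) grams, or 4 − 3x. The better panel yields 4 g on average, so each poorer-panel press forgoes an expected 3 g.

Now sum over the 60 presses, and call the total of x for that pig n. The two requested quantities follow directly:

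Poorer-panel rate = n/60.

Expected food forgone = 3n grams.

A pig that always used the better panel would expect 240 g during this period, so expected intake is 240 − 3n grams, and the fraction forgone is n/80. Actual deliveries will scatter around that expectation because each payout is a matter of chance. The programmed probabilities supply everything needed, so no learning model has to be fitted.

To apply this, take each pig's presses from 61 to 120 and count those on the poorer panel. Convert the count into a rate and a loss in grams. Average within each breed, and calculate confidence intervals for the means and their difference with the pig as the unit of replication. Report both quantities, and use each breed's mean loss when setting its ration.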